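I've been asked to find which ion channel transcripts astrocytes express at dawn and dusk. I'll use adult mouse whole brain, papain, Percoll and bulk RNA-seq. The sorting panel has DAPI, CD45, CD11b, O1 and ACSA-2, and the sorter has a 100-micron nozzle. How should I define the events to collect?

Only one reagent here says what an event is. The others merely rule a few things out. A marker's reputation covers only what people have examined, and anything else it picks up gets reported under the target's name. I remember that Ucp1-CreERT2, a mouse line for deleting genes in brown fat, also acts in a few cells of the brain's choroid plexus, which routine organ checks skip.

My unexamined corner is the dim end of the ACSA-2 signal. If I take everything above background, I could report neuronal or vascular channels as astrocytic. That intermediate population is known to supply neuronal as well as endothelial RNA despite these exclusions. Poor neuron survival won't protect me, since DAPI can't flag a fragment with no nucleus.

I'll gate live singlets negative for the three exclusion markers, then separate ACSA-2-high from intermediate events, guided by their different scatter profiles. A pilot qPCR for Snap25 and Pecam1 will compare high-only, combined and unsorted material. Once both markers are well depleted, I'll collect high events alone, using identical criteria at dawn and dusk.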